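How much can happen in a cold tube? I have been reading that a protein with one end removed can be degraded during a chilled binding assay in cell extract, possibly by the cell's proteasome. Ordinary protease inhibitors don't ensure protection, and the loss masquerades as weak binding.

Cattle neutrophils are no safer. These white cells enter programmed death in refrigerated blood, so a working day's delay leaves fewer alive and weakens their antimicrobial response. In both cases the biology carries on after the experimenter considers it paused.

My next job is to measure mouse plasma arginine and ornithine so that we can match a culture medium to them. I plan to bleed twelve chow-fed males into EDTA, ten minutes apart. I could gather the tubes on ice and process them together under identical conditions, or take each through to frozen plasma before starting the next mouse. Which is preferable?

The first option leaves active material waiting for nearly two hours. My blood corresponds to the extract, arginine to the vulnerable protein, and EDTA on ice to the reassuring precautions. Arginase would probably be consuming arginine and adding ornithine. I could end up starving cells of arginine in a medium that I called physiological.

A hold of about two hours on ice can leave mouse plasma with arginine below 20 µM and ornithine above 150 µM, and a clean draw doesn't rule it out. I will take the second option, with the centrifuge beside me. Each tube gets spun immediately, and its plasma is quick-frozen and stored at −80°C. I will ask for prompt deproteinization on thawing, and base the recipe on those samples.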